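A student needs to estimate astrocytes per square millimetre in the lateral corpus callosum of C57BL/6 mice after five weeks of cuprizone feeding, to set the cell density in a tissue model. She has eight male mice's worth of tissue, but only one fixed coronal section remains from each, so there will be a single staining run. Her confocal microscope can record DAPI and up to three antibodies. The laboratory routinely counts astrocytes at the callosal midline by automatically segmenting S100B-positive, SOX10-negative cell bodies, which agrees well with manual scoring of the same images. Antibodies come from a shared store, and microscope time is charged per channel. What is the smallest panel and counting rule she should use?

We need an absolute density, so any astrocytes the stain misses go straight into the model as an error. The routine method agrees with manual scoring, but both use the same images. That tells us the software finds the labelled cells, and says nothing about astrocytes that were never labelled.

Let's consider what else could raise or lower her count. Oligodendrocyte-lineage cells can express S100B, and precursors are plentiful after five weeks of cuprizone, so SOX10 earns its channel. Microglia crowd the lesion too, but they are generally S100B-negative, and requiring a stained cell body around a nucleus should reject most engulfed debris. We needn't pay for Iba1. Swollen, touching astrocytes could merge during segmentation, which counting DAPI nuclei in optical sections largely handles.

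What we can't exclude is that a low count would reflect weak S100B expression. Astrocytes differ by region and reactive state, and she is moving from the midline to lateral tissue in the middle of an injury response. GFAP is strong in reactive white matter astrocytes and should recover many that S100B misses. We wouldn't use it alone, because it outlines some cell bodies poorly. Accepting either marker covers both gaps, provided we don't credit a nucleus merely because a process passes nearby.

Is that worth another channel? With spare sections we could add it later, but she has one run, and the two-antibody images could never reveal their own omissions. The charge is small against losing the only tissue from eight mice.

She should use DAPI, S100B, GFAP and SOX10. Count each SOX10-negative nucleus once if its surrounding cell body is positive for S100B or GFAP, and divide by the sampled area at a fixed optical depth. Exclude nuclei merely touched by passing processes. We don't know that S100B alone would undercount here, but the risk is substantial enough to justify the third antibody.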